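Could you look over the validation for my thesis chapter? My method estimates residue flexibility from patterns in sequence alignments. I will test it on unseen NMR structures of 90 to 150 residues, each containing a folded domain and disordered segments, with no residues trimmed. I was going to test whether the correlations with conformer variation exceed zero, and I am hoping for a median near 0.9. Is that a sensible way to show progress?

Change both the test and the target. Exceeding zero is something you can do just by ranking predicted coil over strand over helix. That rule is strong enough that DISOPRED3, IUPred and PROFbval aren't significantly ahead of it, so make it your opponent.

Generate PSIPRED predictions and score coil as 3, strand as 2 and helix as 1. Derive each residue's RMSD by averaging over sliding 10-residue windows, each with its own superposition. For every protein, subtract the rule's Spearman correlation with RMSD from your method's. Present the median difference, a confidence interval and a Wilcoxon signed-rank test. Account for predicted disorder and distance from the ends too, as it remains open which safeguard works better.

As for 0.9, even CABSflex manages only about 0.7 when given the structure. A sequence method can beat the rule at slightly under 0.5.

If your lead is clear, limit the chapter's claim to improved ranking of ensemble spread. Otherwise state that no advantage was shown, and extend the test set if the interval is wide.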